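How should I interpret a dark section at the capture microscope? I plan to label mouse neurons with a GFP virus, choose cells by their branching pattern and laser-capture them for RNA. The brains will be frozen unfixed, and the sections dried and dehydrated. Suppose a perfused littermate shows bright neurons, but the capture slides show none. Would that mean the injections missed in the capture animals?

**Best answer:** Your bright brain would be fixed and your dark ones unfixed, so the comparison can't tell you whether the injections missed. Soluble GFP becomes undetectable in fresh-frozen mouse brain sections that are air-dried and taken through ethanol and xylene. It probably leaks out through damaged membranes. Even a perfect injection can give a blank slide. Expression and imaging would be the first suspects if paraformaldehyde-perfused tissue were dark too.

Since you choose cells by their branches, you need the fluorophore fused directly to a transmembrane protein. Both eNpHR3.0-YFP and ChR2-YFP still outline dentate granule cell somata and dendrites after this processing. They are a working pump and channel, so don't assume they leave transcripts unchanged.

Embedding tissue fresh and keeping sections frozen until rapid dehydration can, with careful handling, preserve diffuse EGFP in somata, but you can't count on that for dendrites.

Switch to one of the fusions, label sparsely enough to separate the branches, and confirm the outlines of your neurons on a slide processed exactly as for capture.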